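Multiply the charges in a simulation by 0.8, and magnesium binds acetate realistically while calcium binds too weakly, probably because real calcium holds on to more charge. The resulting preference is spurious. Any setting imposed on unlike candidates can flatter the one it fits best, and we ask users to bear this in mind when booking comparisons.

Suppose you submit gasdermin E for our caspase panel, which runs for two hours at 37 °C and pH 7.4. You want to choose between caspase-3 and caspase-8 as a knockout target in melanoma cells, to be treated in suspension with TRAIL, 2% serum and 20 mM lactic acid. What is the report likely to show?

Our buffer acts like that multiplier, with caspase-8 in calcium's position. The report will favour caspase-3, and you could spend months knocking out an enzyme your acidified cells can do without. Modellers can tune a factor for each ion, but your enzymes share a cytosol, so both need testing at its pH.

For reasons unknown, caspase-8 cuts gasdermin E poorly in standard buffer and much more readily at pH 6.5. Early evidence suggests it bypasses caspase-3 in acidified cells. Ask us for pH 7.4, 7.0 and 6.5 in 25 mM MES plus 25 mM HEPES, adjusted at 37 °C, and measure intracellular pH during treatment. Since both enzymes cut at Asp270, fragment size won't separate them, so knock down each before committing to a knockout.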